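A protein's functions often depend on overlapping parts, so a change aimed at one can disable another.

Yeast's origin recognition complex provides an example. The Orc4-R267A substitution is intended to stop ATP breakdown while sparing DNA binding. Under demanding conditions, however, ATP no longer strengthens that binding, so the mutant overstates the need for ATP breakdown.

A bacterial regulator of polysaccharide synthesis provides another. Putting phenylalanine in place of its tail tyrosines removes phosphorylation sites, but probably separates neighbouring subunits as well. The mutant can therefore suggest the opposite of what phosphorylation really does.

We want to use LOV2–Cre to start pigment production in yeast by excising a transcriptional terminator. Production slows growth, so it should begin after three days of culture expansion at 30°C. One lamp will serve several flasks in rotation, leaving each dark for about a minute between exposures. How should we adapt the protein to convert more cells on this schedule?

Adapting it means changing one property, lit-state lifetime, while relying on another that may use the same residues. Dark restraint of Cre is exposed here much as DNA binding and subunit contact are above. Early excision would burden the expanding culture, while inflating the apparent efficiency of illumination.

Expect recovery mutations to raise dark activity in this fusion; V416L and F494I/L496S both can. The structural explanation is untested and other laboratories' results are mixed, so verify each construct.

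1. Build several slow-recovery candidates, retaining the parent as a fallback.
2. Expand all for three days at 30°C, then measure excision with and without illumination.
3. Record dark conversion separately, and reject leaky or unresponsive variants.
4. Compare survivors with the parent at pulse periods of 10 and 60 seconds. Deactivation may change much less than in isolated LOV2, so adopt a variant only if it improves induction across the long gaps.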